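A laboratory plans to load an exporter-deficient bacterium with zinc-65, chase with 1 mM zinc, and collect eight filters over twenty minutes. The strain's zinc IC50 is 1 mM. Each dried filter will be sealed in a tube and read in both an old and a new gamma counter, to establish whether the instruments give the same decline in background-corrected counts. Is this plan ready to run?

The plan exposes living cells to a measuring reagent at an active concentration, which can change the process being followed. That misleads whenever the result is taken to describe undisturbed cells.

A zinc chase near the IC50 can overload an exporter-deficient strain and lower its tracer efflux by about 40%, possibly through inhibition or dilution of the internal label. This may well happen here.

However, the question concerns agreement between instruments reading the same filters. Whatever the chase does to the cells is finished before counting, and both counters receive exactly the same radioactivity. Slower efflux would flatten both curves alike.

The plan is therefore ready. Keep the 1 mM chase, read every tube in both counters, subtract each instrument's background, and check that the ratio of paired readings stays constant across the series.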